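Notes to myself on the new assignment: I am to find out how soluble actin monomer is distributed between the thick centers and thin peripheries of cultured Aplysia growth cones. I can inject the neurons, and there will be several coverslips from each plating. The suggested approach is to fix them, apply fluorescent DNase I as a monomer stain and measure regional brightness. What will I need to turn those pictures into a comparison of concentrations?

I need a volume reference first, because raw brightness mainly tracks thickness. I'll inject fixable 10 kD fluorescent dextran and divide by its signal.

That still counts staining that won't wash out. In these Aplysia cones, detergent applied before fixation strips most peripheral staining while sparing more of the central signal, so the leftover cannot account for their peripheral enrichment. To size it, I'll give a live sister coverslip 3–5 minutes in 1% Triton X-100 in osmotically matched, cytoskeleton-preserving buffer, then wash and fix. With staining and imaging matched and background removed, I'll calculate each region's extracted mean over its fixed-first mean. If those fractions are small or alike, my ratio stands. Otherwise, I'll report them and extract longer, adding a mitochondrial marker that survives detergent.

My benchmate asks, "Can you count on masking mitochondria to fix it? What if it doesn't?"

No, masking is unproven. If the leftover keeps falling, I won't subtract it. If it levels off over mitochondria, I'll try masking them in marker-labeled, fixed-first cells and recalculating. If that fails, or it levels off elsewhere, I'll confirm the gradient with a second monomer probe.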